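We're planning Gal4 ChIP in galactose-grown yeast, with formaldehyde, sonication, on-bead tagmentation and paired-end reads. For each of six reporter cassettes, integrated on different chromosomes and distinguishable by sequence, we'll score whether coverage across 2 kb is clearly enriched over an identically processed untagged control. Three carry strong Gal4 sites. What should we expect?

Recutting captured DNA can mislead when a position is deduced from which side the ends fall on. Tagmentation of sonicated ChIP mixes the strands around a site, probably because Tn5 holds cut pieces together, and favours longer inserts. That is why fine mapping from 5′ ends calls for ligated adapters.

Your peaks may well be broadened too, but you are scoring whole regions on separate chromosomes. Spreading signal over a few hundred bases can't transfer it to another cassette, and your count ignores strand.

Expect broad enrichment at the cassettes that Gal4 occupies, presumably those three, and roughly background coverage at unbound ones. Tagment as planned and compare each window with the control.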